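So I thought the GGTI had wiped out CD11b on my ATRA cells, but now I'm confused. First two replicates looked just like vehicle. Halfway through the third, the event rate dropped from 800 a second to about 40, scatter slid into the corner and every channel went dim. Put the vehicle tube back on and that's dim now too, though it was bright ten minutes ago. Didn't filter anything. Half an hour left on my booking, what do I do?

That's almost certainly a partial clog. Your vehicle tube went dim too, so the drug can't explain it. Take the tube off, put your samples on ice in the dark, and do this:

- Spend a minute checking that the sheath tank is filled and sealed, the waste isn't full and the sheath filter has no trapped air, since air or lost pressure can look the same.
- Prime or run the unclog cycle twice. Run 10% bleach or the facility's cleaner on high for five minutes, then water for three.
- Meanwhile, pass every sample through a 35 to 40 µm strainer, topping up with buffer if needed.
- Run QC beads or your filtered vehicle tube without changing the voltages. If the rate, scatter and brightness return, you're fixed.
- Rerun replicate three into new files with its controls, then any unread tubes. Leave five minutes to clean.

If it hasn't recovered in fifteen minutes, call the facility staff and save the samples. Fix in 1 to 2% formaldehyde for 15 minutes, wash, and store dark at 4°C to run tomorrow. Fix the matching controls too. PI, DAPI and 7-AAD won't report viability reliably after fixation, so if you used one of those, try for another slot today first.

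Afterwards, plot scatter and CD11b against time for every file. The early part of replicate three may be usable, but discard everything from the drop onward. If the first two replicates ran steadily and ATRA induced CD11b as usual, they stand, and so far the GGTI hasn't reduced CD11b at this dose. Next time, filter just before running and include 2 mM EDTA in the buffer, as differentiated cells get sticky.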